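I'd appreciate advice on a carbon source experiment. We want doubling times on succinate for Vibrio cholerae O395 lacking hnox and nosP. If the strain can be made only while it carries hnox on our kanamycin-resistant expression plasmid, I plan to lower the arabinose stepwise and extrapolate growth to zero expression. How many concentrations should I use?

Skip the titration, since zero arabinose doesn't guarantee zero protein. This mutant survives plasmid removal with nearly normal growth, and it grows on succinate.

Subculture in drug-free LB and find kanamycin-sensitive colonies by replica plating. Sequence the original and cured isolates, because the known strain has an unplanned deletion in the succinate transporter gene nadC. Test any such change by expressing the intact gene and by knocking it out alone, measuring growth each time. Take your doubling times from the confirmed null, both single mutants and wild type, with neither kanamycin nor arabinose.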